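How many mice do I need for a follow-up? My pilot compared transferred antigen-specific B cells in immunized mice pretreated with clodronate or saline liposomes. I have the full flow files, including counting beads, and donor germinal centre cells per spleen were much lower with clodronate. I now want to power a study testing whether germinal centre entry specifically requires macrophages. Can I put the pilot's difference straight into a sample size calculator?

Check what that difference contains first. Clodronate can remove much of the splenic B cell population. If that population halves and responders follow, an apparent sixfold defect is really a threefold specific one, and planning for sixfold could leave you underpowered.

Record the change in total B cells as its own outcome. If there is a loss, recompute every mouse as 100 × donor germinal centre events ÷ all B cell events, including CD19-low plasmablasts. Divide by host B cells if donors are abundant. Take logs, then estimate the treatment difference, d, and within-group standard deviation, s, allowing for experiment. For 80% power at a two-sided 5% level, you need roughly 16 × (s/d)² mice per group, and somewhat more when that number is small. Also confirm that the germinal centre share of donor cells drops.

Experience with this loss is limited and conflicting, so test unimmunized recipients under both treatments. Similar donor frequencies endorse this endpoint, but similar donor counts favour absolute numbers. If both differ, use responding counts divided by each group's unimmunized donor mean.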